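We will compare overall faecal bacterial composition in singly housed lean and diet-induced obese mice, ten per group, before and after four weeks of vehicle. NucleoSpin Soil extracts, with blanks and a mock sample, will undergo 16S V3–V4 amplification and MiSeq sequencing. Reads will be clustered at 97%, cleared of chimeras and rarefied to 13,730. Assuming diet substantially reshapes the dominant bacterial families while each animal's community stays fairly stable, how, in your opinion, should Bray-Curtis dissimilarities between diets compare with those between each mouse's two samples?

The community profiles here rest on one amplified region, V3–V4, clustered at 97%. Primer mismatches and differences in 16S copy number will overrepresent some taxa and underrepresent others, while clustering will merge closely related species. The measured proportions will therefore differ somewhat from the true cell proportions.

To change this comparison, those distortions would have to hide the taxa that respond to diet, or create large differences between two samples from the same mouse. Neither is likely. The assumed changes involve dominant families, and standard V3–V4 primers readily recover and distinguish the major mouse gut families, including Lachnospiraceae, Ruminococcaceae, Muribaculaceae and Bacteroidaceae. Every sample also passes through the same extraction and amplification, so similar communities will give similar profiles. Bias may alter the exact distances, but should leave their ordering intact, and the mock sample will reveal any gross failure. Bray-Curtis is driven mainly by abundant taxa, for which 13,730 reads is ample.

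Dissimilarities between diets should be clearly larger than those between each mouse's two samples. The within-mouse values will be above zero because of ordinary daily fluctuation and sampling noise. On an ordination, lean and obese animals should form separate clusters at both time points, with each animal's before and after samples lying relatively close together. Single housing avoids shared-cage effects, and a PERMANOVA for diet at each time point would test the separation. The method suits the question.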